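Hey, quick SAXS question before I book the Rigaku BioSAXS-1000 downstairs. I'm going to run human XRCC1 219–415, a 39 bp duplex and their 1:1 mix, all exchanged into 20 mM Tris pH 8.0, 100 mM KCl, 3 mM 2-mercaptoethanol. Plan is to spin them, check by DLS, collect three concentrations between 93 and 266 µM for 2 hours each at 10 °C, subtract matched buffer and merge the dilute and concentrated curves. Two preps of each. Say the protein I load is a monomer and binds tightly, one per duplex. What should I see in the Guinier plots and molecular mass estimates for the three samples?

Composition gives approximate masses of 22 kDa for the untagged protein, 24 kDa for the duplex and 46 kDa for the complex. The samples therefore span roughly 2 to 12 mg/mL, which suits a laboratory instrument.

Two hours of exposure raises the possibility of radiation-induced aggregation. However, a home source delivers orders of magnitude less flux than a synchrotron, while Tris and mercaptoethanol scavenge radicals. Enough damage to distort the Guinier region is unlikely at 10 °C, and comparing early and late frames would reveal it.

Repulsion between DNA-containing particles is more likely to be visible. The 100 mM KCl screens much of it, but forward scattering could fall by roughly 10 to 20% at the lowest concentration and more at the highest. Taking low-angle data from the dilute curve, or preferably extrapolating to zero concentration, keeps this well short of confusing a twofold mass difference. DNA also scatters more strongly per unit mass than protein, so masses from I(0) need the appropriate contrast for each sample.

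All three merged curves should give essentially linear Guinier plots without an aggregation upturn, fitted to qRg of about 1.0 to 1.1 for these elongated particles. Rough radii of gyration are 25 to 35 Å for the partly flexible protein, 35 to 40 Å for the duplex and 40 to 50 Å for the complex. Masses should come out near 22, 24 and 46 kDa, within roughly 20%, consistent with a monomer, a free duplex and a 1:1 complex.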